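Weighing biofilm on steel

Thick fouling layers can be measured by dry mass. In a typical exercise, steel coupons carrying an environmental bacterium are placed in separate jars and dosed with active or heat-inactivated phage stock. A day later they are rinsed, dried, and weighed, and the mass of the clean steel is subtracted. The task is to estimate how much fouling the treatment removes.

The estimate requires additional jars dosed with an equal volume of plain medium. With their mean biofilm mass as U and that of the active-phage jars as P, percent removal is 100 × (1 − P/U). Inactivated stock is an unsafe reference because it can build biofilm itself, which magnifies apparent removal and masks gains caused by active phage. Its mass, H, is reported separately as a percent gain, 100 × (H/U − 1). Findings differ among laboratories, so determine H/U for each system. The two references agree only when it is near one.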